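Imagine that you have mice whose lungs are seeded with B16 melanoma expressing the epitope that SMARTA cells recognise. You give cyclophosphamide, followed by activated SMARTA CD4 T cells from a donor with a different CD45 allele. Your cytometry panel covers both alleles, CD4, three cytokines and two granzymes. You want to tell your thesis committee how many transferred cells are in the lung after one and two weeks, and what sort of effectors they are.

A quick analysis would show your committee too few cells, too high a polyfunctional percentage and too little cytotoxic potential. All three errors come from drawing the CD4 gate first, because by one week a large share of these donors have no CD4.

Think about which cells you've discarded. At one week, they are less likely to answer peptide with IFN-γ plus TNF-α or IL-2. At about two weeks, they are more likely to contain granzymes A and B. What remains is a biased sample.

Where do they come from? Perhaps donors lose CD4, or perhaps negative cells in the inoculum outgrow the others. We don't know, and the gate misses them either way.

So change the order. Check purity and CD4 before injection, and harvest without CD4 enrichment. Select live cells bearing the donor allele, using mice without a transfer to draw the line. Now display CD4, reading the proportions from unstimulated samples at each harvest. Check your digestion on splenocytes, too, because enzymes can remove CD4.

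Then give your committee three columns: all donors, CD4-positive donors and CD4-negative donors.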